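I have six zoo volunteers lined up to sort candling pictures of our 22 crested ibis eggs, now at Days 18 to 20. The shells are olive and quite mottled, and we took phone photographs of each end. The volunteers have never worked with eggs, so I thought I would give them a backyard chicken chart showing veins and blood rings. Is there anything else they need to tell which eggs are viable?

Replace the chart, because mottling can obscure veins and rings, making healthy eggs look dead. Have volunteers examine where the bright air pocket meets the darker contents at the blunt end. A crisp, smooth margin suggests a living embryo, whereas a fuzzy one suggests death or infertility. Your eggs are old enough for that margin to have sharpened. Retake poor photographs, and never count absent veins against an egg. Support for this rule is limited, so try it blind on pictures with known outcomes, and let an experienced keeper recandle before anything is removed.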